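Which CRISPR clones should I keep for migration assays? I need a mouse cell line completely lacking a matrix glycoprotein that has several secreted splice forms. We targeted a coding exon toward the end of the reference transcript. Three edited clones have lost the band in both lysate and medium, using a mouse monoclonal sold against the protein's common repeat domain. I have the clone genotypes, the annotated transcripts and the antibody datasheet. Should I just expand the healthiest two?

Before choosing, establish which isoforms could have appeared on that blot. The immunogen may extend beyond the repeats into a spliced tail. If the antibody binds there, and another isoform skips your edited exon, a clone can look blank while still secreting protein. Drosophila Mmp1 illustrates the risk: the nominally anti-hemopexin antibody 14A3D2 misses isoform PJ, even though PJ has that domain.

The second step below matters most.

1. Translate every transcript in its normal and edited versions. Reconcile the supplier's names with the database, and group identical proteins, since some entries differ only in untranslated sequence.
2. Obtain the complete immunogen sequence and align every protein against it. Divide it into segments by which isoforms carry them, including short stretches shared between otherwise different tails.
3. Count proteins containing the full immunogen as expected positives. Those with only part, including truncated products of your edit, may or may not react.
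4. Express the uncertain proteins separately with tags that processing will leave attached. Include the reference isoform and an empty vector.
5. Run lysate and medium in separate lanes, concentrating the medium if necessary and allowing for size changes on secretion. Incubate the blot with your monoclonal and a rabbit anti-tag simultaneously, using different fluorescence channels. A band in both is recognized, and a band in the tag channel alone is a product your screen would have overlooked. Confirm with an independent antibody to a common region.
6. Find the segment that all recognized proteins have and all overlooked proteins lack, and use it to predict the remaining products. This is only the likely epitope. Confirmation takes deletion or peptide competition, and glycosylation or folding can confuse the pattern.

If the antibody covers every product your clones could still make, expand the healthiest two. Otherwise, rescreen with one that does, or retarget an early coding exon shared by all forms before starting the migration assays.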